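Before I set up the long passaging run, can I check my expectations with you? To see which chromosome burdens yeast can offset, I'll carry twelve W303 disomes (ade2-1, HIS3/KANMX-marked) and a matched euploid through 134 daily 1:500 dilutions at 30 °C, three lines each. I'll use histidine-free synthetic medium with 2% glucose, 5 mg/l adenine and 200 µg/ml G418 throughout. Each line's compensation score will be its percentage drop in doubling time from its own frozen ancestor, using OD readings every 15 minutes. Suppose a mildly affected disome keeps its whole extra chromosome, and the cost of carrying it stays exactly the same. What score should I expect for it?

Let's start with what the score assumes. An improvement over the ancestor measures chromosome compensation only if the strain is already well suited to the medium, leaving the extra chromosome as the main thing to fix. Does ours qualify?

We have ade2-1 cells in 5 mg/l adenine, a quarter or less of the usual supplement. Adenine will probably run out before glucose each day, and the cells will accumulate the intermediate that forms their growth-impairing red pigment. That favours upstream ADE mutations that prevent the buildup, better adenine uptake, and revertants or suppressors of ade2-1. At about nine doublings per transfer, we allow roughly 1,200 generations for these and ordinary medium adaptations to spread.

Could they improve only yield and escape our score? Some will, but others will speed growth, especially if our OD window overlaps adenine depletion. Now let's size that. If a mild disome doubles in 110 minutes against the euploid's 100, perfect compensation scores 9%. A general 10% improvement takes them to 99 and 90 minutes, so we score 10% with the relative burden untouched.

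So we should expect a positive score, about the same as the evolved euploid's, roughly several percent to the low tens. To isolate compensation, we compare the disome-to-euploid doubling time ratio before and after evolution, which should stay unchanged in your example. Before starting, let's raise adenine to about 100 mg/l or repair ADE2, keeping the euploid correction for the adaptation that remains.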